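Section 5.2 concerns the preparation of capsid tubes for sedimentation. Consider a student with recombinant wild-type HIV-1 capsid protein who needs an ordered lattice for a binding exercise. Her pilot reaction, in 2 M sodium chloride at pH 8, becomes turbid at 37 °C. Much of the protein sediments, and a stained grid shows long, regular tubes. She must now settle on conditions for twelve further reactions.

The choice of assembly salt begins with the identity of the protein. Chloride becomes an obstacle with HIV-2 capsid protein, which may not assemble even at 3 M NaCl with inositol hexakisphosphate. There, 1 M glutamate brings assembly within minutes, and pH 7.0 is chosen for cones and tubes because acid favors spheres. Findings are not uniform across laboratories, so users of that protein should try both salts.

This student has HIV-1 protein, for which concentrated NaCl is a standard route to tubes. Glutamate is unnecessary and could alter the particle shape. She should proceed as follows.

1. Repeat the pilot conditions, holding protein concentration and incubation time constant.
2. Read absorbance at 350 nm against buffer alone.
3. Reserve some unspun material, and centrifuge the rest for ten minutes at 16,000 × g.
4. Wash with complete assembly buffer, because lowering the salt can dissolve the tubes.
5. Compare equivalent amounts of total, supernatant and pellet on a gel.

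Aggregates also sediment, so she should confirm tubes in the reserved material by microscopy.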